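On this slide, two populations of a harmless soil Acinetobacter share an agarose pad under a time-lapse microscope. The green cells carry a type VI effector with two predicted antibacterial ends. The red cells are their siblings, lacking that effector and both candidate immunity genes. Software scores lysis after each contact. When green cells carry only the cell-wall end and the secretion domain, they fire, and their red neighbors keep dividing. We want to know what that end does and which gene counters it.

Every target in this movie belongs to the attacker's own species. Such cells can withstand a functional domain despite losing immunity, so even perfect imaging could miss an entire pair. Documented examples are few, but you can check. Film a second species that is susceptible when the domain is expressed in its periplasm. Use an attacker that still fires but lacks its other antibacterial effectors, since those would cause lysis too. Give the new prey neither, either or both candidates. If lysis appears and just one gene prevents it, you have identified the partner.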